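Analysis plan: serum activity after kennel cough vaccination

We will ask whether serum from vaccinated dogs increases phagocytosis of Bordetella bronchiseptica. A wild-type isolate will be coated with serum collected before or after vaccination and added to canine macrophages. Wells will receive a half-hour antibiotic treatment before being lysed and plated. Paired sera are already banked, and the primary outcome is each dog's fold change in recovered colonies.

We will start at 1 mg/mL gentamicin, ten times the customary enteric dose, and infect without centrifugation. Because that concentration has limited support, we will expose full, cell-free inocula to 0.25–2 mg/mL for 30 minutes, wash, and plate everything. The lowest dose repeatedly yielding no colonies will be adopted. Internalized bacteria may represent only 0.01% of input, so even rare extracellular survivors would pull fold changes toward one. Spinning is excluded because it hastens cytotoxic damage, allowing gentamicin into the macrophages.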